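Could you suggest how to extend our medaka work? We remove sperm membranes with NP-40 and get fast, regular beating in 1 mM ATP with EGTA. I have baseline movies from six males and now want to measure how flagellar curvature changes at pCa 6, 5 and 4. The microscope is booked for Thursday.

Spend Thursday choosing ATP at pCa 4. In zebrafish, extra ATP speeds beating but reactivates fewer sperm, and 150–200 µM can abolish movement in calcium while EGTA controls still beat. Medaka may differ, so try 50, 100, 150 and 200 µM alongside your 1 mM, with matching EGTA samples. Include 50 µM ADP throughout to reduce frequency scatter. Score percentage beating and frequency separately. Whichever concentration keeps the most cells beating steadily at pCa 4 should serve for your entire series, baseline included, even if they beat slowly.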